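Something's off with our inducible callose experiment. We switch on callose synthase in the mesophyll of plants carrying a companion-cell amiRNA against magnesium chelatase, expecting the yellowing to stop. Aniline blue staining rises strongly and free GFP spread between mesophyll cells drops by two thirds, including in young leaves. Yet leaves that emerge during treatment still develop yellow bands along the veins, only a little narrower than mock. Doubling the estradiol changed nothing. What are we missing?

Most likely you're closing the wrong walls. Companion-cell amiRNA also enters the phloem in older leaves and unloads in young ones, so vein bands partly reflect delivery that a mesophyll block leaves open. Locally, it passes through phloem parenchyma and bundle sheath before reaching mesophyll, and your GFP assay only tests movement between mesophyll cells. Slightly narrower bands are what you'd expect if these steps stay open. I'd consider these causes, in order:

1. The driver misses the phloem route and the cells around the veins. Look at cleared or sectioned, aniline blue-stained leaves to see which interfaces gain callose. The fix is to induce the synthase in companion cells with SUC2, older leaves included, or in the bundle sheath with a promoter you've checked in young leaves.

2. The block comes too late. Leaves that emerge during treatment may already have received amiRNA as primordia, before a mesophyll promoter is fully active, and a few cells' spread then becomes a wide band as the leaf expands. Induce from germination on about 10 µM estradiol, refresh it every two to three days, and score only leaves initiated afterwards.

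3. The remaining movement is enough. A third of the GFP spread persists, and a small RNA may be less restricted than GFP. Doubling estradiol won't help if induction is already saturated. Try plants with one copy of the amiRNA reporter, where a partial block may show more clearly, or a stronger synthase line.

Start with the sections and early induction, since neither needs new plants. Little callose around the veins supports the first cause, while loss of bands in later leaves supports the second. Measure band width in cells from the vein, blind and in matched leaves, and include estradiol-treated plants lacking the synthase.

To test local movement, drive the amiRNA from the epidermis with ATML1, so that bleaching requires crossing into mesophyll. It should be more sensitive to your block, but check that this interface gains callose, and look for partial regreening against mock.

For the vein bands, the decisive experiment is the companion-cell block, with SUC2-driven free GFP to confirm that exit is reduced. Use short inductions and check amiRNA levels, because blocking phloem loading can itself stunt and yellow leaves. I'd only consider a route independent of plasmodesmata if the bands persist when GFP is confined to the veins.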